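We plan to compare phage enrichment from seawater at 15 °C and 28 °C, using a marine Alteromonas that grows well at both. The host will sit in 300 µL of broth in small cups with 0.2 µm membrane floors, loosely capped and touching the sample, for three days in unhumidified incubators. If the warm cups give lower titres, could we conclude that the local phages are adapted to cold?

The natural objection is that warmth might harm the host, but you already know that yours grows well at either temperature.

My concern is that temperature may also change how much culture you have left. A small, vented volume on a permeable base can lose water to the air or to the pool below, and that pool won't necessarily make it good. Warmth generally speeds the drying, so the treatment brings a second variable along with it.

Your cups resemble filter-plate wells resting on a sample. Loosely covered, those lose liquid, probably through evaporation, drainage or both. You might expect drying to concentrate the phages, but broth titres actually come out lower, and soft agar can yield none. That rests on one coliphage, so for your cups it is a suspicion. Still, if the warm ones lose more, you could mistake a failing enrichment for cold adaptation.

Seal every cup at both temperatures with adhesive PCR film, tight around the rim and with no pressure on the membrane. Keep the cups in lidded trays wrapped with Parafilm. In plates, phages need no evaporative pull to enter, and aerobes still yield phages when sealed, though you should confirm that your strain grows that way. Before the real comparison, spike a reservoir at each temperature with a known phage of your host at 10^6 PFU/mL. Host-free cups should approach that titre, and seeded cups should climb well past it. Measure volumes before and after, and compare temperatures only once the sealed cups stay full at both.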